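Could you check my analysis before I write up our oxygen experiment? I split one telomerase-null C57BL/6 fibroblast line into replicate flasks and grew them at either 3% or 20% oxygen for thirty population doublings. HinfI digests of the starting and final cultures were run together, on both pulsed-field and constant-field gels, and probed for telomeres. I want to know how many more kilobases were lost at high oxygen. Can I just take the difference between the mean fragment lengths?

All your flasks come from one line, and the quantity you want is a difference in kilobases, so yes, you can. Mouse HinfI fragments do include roughly 10 kb of subtelomeric DNA, which matters when someone needs an absolute repeat length or a comparison with human cells. In your cultures that stretch is the same on both sides of the subtraction, and it cancels. You need no calibration series.

Calculate each lane's mean as ΣODᵢ/Σ(ODᵢ/Lᵢ), where ODᵢ is the background-subtracted intensity at length Lᵢ. Working within one gel, subtract each final mean from the starting mean to get the loss for that flask. Then report the difference in average loss between oxygen levels, with a confidence interval based on the replicate flasks. Divide by thirty if you also want the extra loss per doubling.

Look at the constant-field gel for fragments below about 5 kb, which the pulsed-field run can miss. Label the lane values as mean terminal restriction fragment lengths, and write up the difference as you planned.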